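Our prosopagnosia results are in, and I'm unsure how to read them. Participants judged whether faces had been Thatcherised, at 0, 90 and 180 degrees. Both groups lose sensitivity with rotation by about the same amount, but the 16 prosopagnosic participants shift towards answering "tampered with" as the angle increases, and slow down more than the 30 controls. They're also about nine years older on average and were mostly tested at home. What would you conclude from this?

I'd conclude that there is no evidence that rotation harms sensitivity differently in prosopagnosia. The groups seem to differ in how they handle uncertainty, but you can't yet attribute that to the condition.

My best bet is strategy: your prosopagnosic participants check features one by one, which takes longer on rotated faces, and answer "tampered with" when they can't confirm that a face is normal. Plot hits and false alarms separately. Increasingly frequent, slow false alarms would fit. Also check for floor at 180 degrees and ceiling upright, and put a confidence interval on the group by angle interaction, since 16 people could hide a moderate difference.

If angles were shuffled together, the design may contribute too. A rotated face already looks abnormal, which can invite "tampered with", and switching angles may cost time. Both could weigh more on people who are unsure about faces.

Age is the strongest rival for the slowing, because general slowing magnifies every cost. If the interaction disappears with log response times, proportional slowing is enough to explain it. Then repeat the bias and speed comparisons using your oldest controls.

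Home testing matters mainly through face size and how instructions were understood, since a constant equipment lag wouldn't grow with angle. See whether your lab-tested prosopagnosic participants show the shift too.

To settle it, test age-matched controls at home, scaling the images against a bank card. If angles were mixed, also run both groups with one angle per block, in counterbalanced order. If the difference survives, ask which of two faces is altered, keeping angles blocked. That removes the "tampered with" bias, so persistent slowing would point to more laborious perception.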